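**Planning hydrogenase time courses**

Responders differ in how much input they need, so a test set for the most responsive can score the rest as incapable.

In yeast, the dye calcofluor reports restored wall chitin by inhibiting growth. A moderate dose on rich medium misses partial restoration. Buffered synthetic medium reveals it, possibly because cells make more chitin there, whereas simply adding dye can inhibit mutants with no extra chitin.

Among embryonic neurons, one population avoids stripes of a guidance protein at the customary dose, while another seems indifferent. At five times that dose, the second accumulates on the stripes. Both assays can therefore return a clean negative from something that does respond.

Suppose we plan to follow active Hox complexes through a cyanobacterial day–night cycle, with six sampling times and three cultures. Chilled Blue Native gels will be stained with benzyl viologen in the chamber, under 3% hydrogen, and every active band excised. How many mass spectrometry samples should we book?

The booking depends on the band count, and that depends on the test's strength. Hydrogen is our dose, and forms needing more of it are our seemingly indifferent neurons. They could be missed in all eighteen samples, so we would book too little and overlook their daily changes. Unlike the yeast assay, this one calls for raising the dose itself.

Chamber gas can hide even a major Hox complex, probably because too little hydrogen dissolves. Establish the count under pure hydrogen first.

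1. Run duplicate pilot gels with day, night and deletion extracts, loading 200–400 µg equally.
2. Seal one gel with anoxic 1 mM benzyl viologen and flush with 100% H2 at the vented station.
3. Photograph under that gas until no new bands form.
4. Stain the duplicate equally long in chamber gas, for comparison only.
5. Count the pure-hydrogen bands absent from the deletion lane, book provisionally for eighteen times that number plus controls, and stain the whole series under 100% H2.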